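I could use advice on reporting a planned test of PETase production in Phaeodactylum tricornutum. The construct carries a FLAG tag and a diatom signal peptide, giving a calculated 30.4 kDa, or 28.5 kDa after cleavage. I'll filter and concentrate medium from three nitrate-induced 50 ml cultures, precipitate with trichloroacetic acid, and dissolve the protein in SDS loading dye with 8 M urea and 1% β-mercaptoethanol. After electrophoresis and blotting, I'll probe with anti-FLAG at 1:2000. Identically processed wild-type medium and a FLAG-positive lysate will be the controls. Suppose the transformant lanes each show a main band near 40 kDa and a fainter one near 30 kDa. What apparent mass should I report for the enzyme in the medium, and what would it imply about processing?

The first consideration is whether both bands are the tagged enzyme. Concentrating medium also concentrates native proteins that anti-FLAG might bind, but these should appear in identically processed wild-type medium too. Provided that lane is blank at these positions, cross-reaction would require a native protein to appear strongly in all three transformant cultures alone, which is unlikely.

The main band is about 11.5 kDa above the predicted mature mass. An uncleaved signal peptide adds only 1.9 kDa, so it cannot explain the shift. Incomplete unfolding or association with another protein is also unlikely to account for so much after treatment with SDS, urea and reductant, and a dimer would run near 57 kDa. Glycosylation fits well, because the signal peptide directs this bacterial enzyme into the ER, where its potential N-glycosylation sites can be used. Several glycans of roughly 2 kDa each, together with their effect on migration, could produce the difference.

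The enzyme should be reported as having an apparent mass of approximately 40 kDa, with a minor species near 30 kDa, alongside the calculated 28.5 kDa mature mass. This suggests passage through the secretory pathway with post-translational modification, most probably N-glycosylation. The minor band is consistent with unmodified or lightly modified enzyme. Neither band establishes signal peptide cleavage, since 28.5 and 30.4 kDa cannot be reliably distinguished against markers on this blot. A shift from 40 towards 30 kDa after PNGase F or Endo H treatment would confirm N-glycosylation, while identifying the N-terminal peptide by mass spectrometry would establish cleavage.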